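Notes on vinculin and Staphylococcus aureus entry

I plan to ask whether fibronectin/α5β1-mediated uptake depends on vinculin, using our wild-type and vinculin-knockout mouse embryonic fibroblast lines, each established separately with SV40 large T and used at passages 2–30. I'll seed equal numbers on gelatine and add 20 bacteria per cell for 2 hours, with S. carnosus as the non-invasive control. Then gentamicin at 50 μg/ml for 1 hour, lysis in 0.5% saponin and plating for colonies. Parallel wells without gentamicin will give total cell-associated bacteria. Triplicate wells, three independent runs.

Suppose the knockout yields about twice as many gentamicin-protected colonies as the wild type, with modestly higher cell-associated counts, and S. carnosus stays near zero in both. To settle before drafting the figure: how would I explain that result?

Let's start with what the colonies tell us. S. carnosus stays near zero, so indiscriminate uptake or wholesale failure of gentamicin is unlikely. Cells without vinculin evidently internalize S. aureus well.

Now, what else differs between our lines? Each came through its own immortalization and selection, and we allow up to thirty passages of drift. They could easily differ in surface α5β1 or in the fibronectin they deposit. We need only a twofold effect, which is well within ordinary variation between separately established fibroblast lines. Our higher cell-associated counts fit greater bacterial capture, although those counts include internalized bacteria too. Dividing by them won't solve the problem, since receptor density affects both binding and engulfment. Three runs simply compare the same two lines three times.

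We could imagine vinculin loss freeing integrins from stable adhesions and so increasing entry. That is plausible, but it predicts the same counts as a difference in receptor levels, so we cannot credit it from this comparison.

For the figure, we can say that vinculin is not required for entry and that this knockout line yields twice as many protected bacteria. We shouldn't say that vinculin restrains uptake, because a line difference, such as more surface α5β1, is the likelier explanation. To settle it, we measure surface α5 and β1 by flow cytometry and re-express vinculin at normal levels in the knockout, alongside an empty vector at matched passage. If uptake stays high, and acute vinculin depletion leaves wild-type uptake unchanged, the excess belongs to the line.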